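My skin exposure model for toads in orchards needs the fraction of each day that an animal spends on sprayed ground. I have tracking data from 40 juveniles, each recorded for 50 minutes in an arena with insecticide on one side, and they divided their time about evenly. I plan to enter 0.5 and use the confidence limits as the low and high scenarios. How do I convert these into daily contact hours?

Your recordings last 50 minutes, but your parameter covers a day. Toads can split their time evenly at first and later rest mostly on clean ground, so neither 0.5 nor its confidence limits can stand for daily contact.

Record for about 24 hours, using infrared after dark. Duration matters far more than frame rate, so a position every 15 minutes will do. For each toad, multiply treated time / (treated time + clean time) by 24 to estimate contact hours. Until then, mark the parameter as unknown, and remember that avoidance may be weaker on orchard soil.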